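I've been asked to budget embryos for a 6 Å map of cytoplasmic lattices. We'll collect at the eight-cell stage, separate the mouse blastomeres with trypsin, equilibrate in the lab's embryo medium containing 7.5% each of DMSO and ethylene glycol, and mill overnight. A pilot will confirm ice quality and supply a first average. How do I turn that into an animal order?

Any forecast inherits the pilot's conditions, and one of these was chosen for something over twice as wide. A precaution carried into an easier job tends to stay oversized, because too little fails conspicuously and too much looks like success.

Our ice check would therefore approve 7.5% while the spare cryoprotectant dulled the contrast needed for alignment. My extrapolation would probably demand too many particles, and hence too many mice. I can't say how many, since the benefit of lowering the dose alone is unknown.

So the concentration gets settled first. Separated 6/8-cell blastomeres vitrify reliably at 2.33% of each, but incompletely at 1.75%. I'll give them 3 minutes at 1.75% and 3 at 2.33%, bracket that final value on our plunger, and keep the lowest dependable dose. From that material I'll plot 1/d² against ln N, with d the resolution and N the particle count, extrapolate to 6 Å, and divide by particles per embryo. The order waits for a pilot frozen at the threshold.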